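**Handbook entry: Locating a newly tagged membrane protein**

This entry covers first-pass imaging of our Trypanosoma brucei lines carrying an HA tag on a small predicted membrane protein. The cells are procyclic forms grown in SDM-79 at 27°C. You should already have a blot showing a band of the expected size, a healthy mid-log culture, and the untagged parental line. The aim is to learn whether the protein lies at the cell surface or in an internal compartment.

Use ordinary room-temperature formaldehyde fixation. Fixation temperature is a special concern in bloodstream forms, where fixing at 37°C apparently cross-links the variant surface glycoprotein (VSG) coat over shorter proteins and hides them even after Triton treatment. Those cells need chilling and washing before fixation at 0°C. These lines are procyclic and have no VSG, so that reason for chilling does not apply.

1. **Harvest tagged and parental cells together.** Pellet them gently at room temperature. The parental line will show how much signal is unrelated to the tag.
2. **Wash once in PBS and resuspend.** This removes serum proteins, which react with fixative and add background.
3. **Add an equal volume of 6% paraformaldehyde.** Leave the resulting 3% suspension on the bench for 10 minutes to preserve cell shape and hold proteins in position.
4. **Wash twice and settle on poly-lysine slides.** Washing clears the fixative, and the coating retains cells during staining.
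5. **Treat half the wells with 0.1% Triton X-100, then rinse.** Detergent lets antibodies reach internal epitopes. The untreated wells show what is accessible from outside.
6. **Block for an hour in 5% BSA with 0.1 M methylamine.** BSA reduces nonspecific binding, while methylamine quenches residual aldehyde.
7. **Apply anti-HA, wash, and apply the secondary antibody.** Co-stain for tubulin, which should be bright only in permeabilized cells and therefore identifies any that became leaky during preparation.
8. **Wash, mount and image with constant settings.** Otherwise the wells cannot be compared fairly.

A tag-specific outline without detergent suggests an external epitope, which should be confirmed by non-penetrating labelling. Signal that requires detergent suggests an internal compartment or a tag on the cytoplasmic face of the membrane. If the slides are blank, look at the usual causes, including low expression, antibody dilution and sensitivity of the epitope to fixative.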